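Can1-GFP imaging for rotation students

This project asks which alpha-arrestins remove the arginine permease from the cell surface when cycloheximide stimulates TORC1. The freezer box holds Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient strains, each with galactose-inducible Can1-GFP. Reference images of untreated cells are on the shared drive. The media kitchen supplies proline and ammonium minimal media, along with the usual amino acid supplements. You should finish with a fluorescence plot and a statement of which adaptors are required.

A quick experiment on proline could wrongly dismiss all three adaptors, because cycloheximide internalises Can1 there even in the triple mutant. On ammonium, expect a requirement for Bul1/2 and little effect of deleting ART1. The first two steps matter most.

1. Use minimal medium at pH 6.1 containing 10 mm ammonium sulfate, meaning 10 millimoles per litre, as its sole nitrogen source. Cycloheximide pushes TORC1 above the ammonium baseline, so you need no lower starting point.
2. Withhold arginine, lysine and histidine, and correct auxotrophies genetically. Arginine transport uncovers Can1's Art1 recognition site, and the other two may also make the response look Art1-dependent.
3. Induce with galactose, then allow one hour in 3% glucose. This stops new expression while existing Can1 reaches the membrane.
4. Expose all five strains to 50 µg/mL cycloheximide for three hours. Keep untreated cultures, because each strain needs its own reference.
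5. Remove samples at 30 minutes for immunoblotting. Faint, slower ubiquitin conjugates should depend on the responsible adaptors, and a rapamycin-sensitive Npr1 shift verifies TORC1 stimulation.
6. Place concentric ellipses on either side of each cell's plasma membrane. Plot mean membrane intensity divided by mean internal intensity, since endocytosis reduces this value.
7. Treat separate samples with 5 mM arginine to show that you can detect Art1-dependent removal.
8. State the medium with your conclusion. If every adaptor mutant responds, try another nitrogen source before excluding anything. Do not ascribe vacuolar delivery solely to TORC1, as cycloheximide may also hinder recycling.

If your project requires proline, stimulate with ammonium and use ypt6Δ strains, because Can1 otherwise largely recycles to the surface. Deleting YPT6 does not fix the proline and cycloheximide design. That adaptor-independent response has little data behind it and no known mechanism, so compare the triple mutant on both media if you need to verify it.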